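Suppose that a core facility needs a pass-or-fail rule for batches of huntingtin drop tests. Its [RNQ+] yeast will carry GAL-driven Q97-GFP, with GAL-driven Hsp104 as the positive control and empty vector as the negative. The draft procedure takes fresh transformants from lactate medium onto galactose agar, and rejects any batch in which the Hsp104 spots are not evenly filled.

**Would the rule accept a sound batch?**

No. Plated straight from lactate, cells co-inducing Hsp104 and Q97 form only scattered colonies.

**Are such colonies just background?**

They arise only with particular genes, so ignoring them loses true suppressors. Count them against empty vector.

**What should the facility require?**

Give every culture a night in 2% galactose, which makes rescue uniform while inactive constructs still fail. Then spot density-matched tenfold dilutions. Pass the batch when Hsp104 grows evenly on galactose, the identically treated vector stays inhibited, and both grow on glucose.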